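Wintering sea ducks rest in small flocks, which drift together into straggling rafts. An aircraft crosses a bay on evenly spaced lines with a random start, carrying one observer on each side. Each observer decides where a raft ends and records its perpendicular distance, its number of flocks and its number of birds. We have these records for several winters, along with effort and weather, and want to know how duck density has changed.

Start with how a record is made. Lines placed independently of ducks give equal-width distance bands the same expected number of birds, N. If a fraction p(x) is seen at distance x, and records hold m(x) birds on average, the number of records is about

n(x) = Np(x)/m(x).

A raft beneath the aircraft may be divided between observers, whereas a distant one is entered whole. Thus m rises and n falls even when p is constant. A detection function attributes that fall to missed birds, and a size covariate merely blames small rafts. The estimate is inflated by the bird-weighted mean of 1/p for the fitted probabilities, so a spurious 0.8 adds 25%.

Multiplying through gives n(x)m(x) = Np(x). Total birds therefore track detection regardless of grouping, which leads to the procedure.

1. Plot records, mean flocks per record, **total flocks and total birds** by band, pooled and by winter. Use individual flock positions where available.

2. Decide from the totals, bootstrapping transects in case a few huge rafts conceal a decline. Where totals are level, use a strip transect. If they drop, narrow the strip or fit a detection function, preferably to individual flocks with their size as a covariate.

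3. For half-width w and distance flown L, calculate D = (birds inside the strip)/(2wL). Bootstrap transects for intervals and confirm that narrower strips agree. Counting boundary rafts whole suits a consistent index but overstates absolute density.

4. To compare winters, calibrate observers using independent counts of the same flocks and within-flight sighting counts. Fit log-link models for birds per record (gamma) and record counts (Tweedie, offset by log effort and log observer efficiency). Select weather terms by AIC, check simulated residuals and use random space-time interactions for sparse strata. Multiply predictions at common conditions and sum by area, propagating both uncertainties.

Submerged ducks are missed at every distance, so report a relative index unless availability and sighting probability are known.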